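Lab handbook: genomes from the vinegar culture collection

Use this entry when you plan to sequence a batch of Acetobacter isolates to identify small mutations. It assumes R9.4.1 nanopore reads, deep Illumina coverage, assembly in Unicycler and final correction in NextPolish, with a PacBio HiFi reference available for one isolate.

1. Polish a copy of the reference isolate's assembly once with the long-read tool medaka, matching your basecaller's model. In similarly assembled Salmonella Newport, this adds errors but leaves severalfold fewer after NextPolish.
2. Give both copies four NextPolish rounds. Acetobacter may or may not share that gain, which NextPolish alone would forfeit.
3. Align the results with MUMmer and score disagreements against well-supported HiFi sequence, because only final errors matter.
4. Adopt medaka for the batch if it wins most sites. Otherwise, omit it.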